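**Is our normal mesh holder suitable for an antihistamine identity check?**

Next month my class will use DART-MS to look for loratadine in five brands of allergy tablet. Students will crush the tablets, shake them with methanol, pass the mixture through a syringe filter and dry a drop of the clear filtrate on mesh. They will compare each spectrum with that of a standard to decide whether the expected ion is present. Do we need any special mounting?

Your normal holder is fine. Special mounting matters when the tablet itself, or its powder, goes into the hot gas. A bare tablet can crack and leave strong carryover, and loose powder contaminates the interface. In those cases you would clamp the sample inside a folded filter-paper cone and put the tip on the gas axis, usually giving up some signal-to-noise in return.

Your students will remove the solids with the syringe filter before anything reaches the instrument. A clear extract dried on mesh leaves no tablet to crack and no loose powder to blow into the inlet, so a cone has no job to do.

Have each group spot a methanol blank, its tablet filtrate and the loratadine standard at separate positions on clean mesh. Once the spots are dry, run them uncovered with your usual positive-mode method, taking the blank first and the standard last. Record the expected ion as present wherever it appears in both filtrate and standard and is absent from the blank.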